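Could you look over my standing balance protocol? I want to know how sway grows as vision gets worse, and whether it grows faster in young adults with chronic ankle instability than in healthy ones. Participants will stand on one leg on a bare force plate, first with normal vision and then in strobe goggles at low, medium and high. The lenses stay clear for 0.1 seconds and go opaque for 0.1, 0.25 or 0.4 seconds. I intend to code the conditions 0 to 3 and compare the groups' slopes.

Replace the slope with a comparison of categories. Your higher settings block more vision but also flicker more slowly, so they are not an ordered dose. A straight line would mostly reflect the jump from baseline and could hide a plateau or reversal.

1. Describe each setting twice. The occluded fraction is opaque / (clear + opaque), and frequency is 1 / (clear + opaque), using seconds. Yours are 50% at 5 Hz, 71% at 2.9 Hz and 80% at 2 Hz.

2. Revise your predictions. Expect healthy center-of-pressure velocity to rise by roughly half at the first setting and change little thereafter. With ankle instability, the slowest setting may produce an equal or smaller rise, leaving the clearest group difference at the fastest. Evidence for that reversal is thin, so treat it as something to test.

3. Pilot the settings alongside eyes-open and eyes-closed trials. If you need graded difficulty, progressively softer foam is a better prospect, but test every setting on every surface before attributing anything to vision. To separate flicker from occlusion, vary them independently or use steady dimming.

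4. Counterbalance the order. Otherwise, practice could make the last setting look easier.

5. Choose total or mediolateral velocity in advance, since sway area and anteroposterior velocity may miss the pattern. Calculate each person's change as 100 × (condition − baseline) / baseline. Test the group-by-setting interaction, allowing for either direction, before pooling any settings.

6. Confirm that difficulty rises within each group before using the labels low, medium and high. Examine raw velocities, order effects and failed trials, because repeats give the least stable participants extra practice and fatigue.

These predictions concern single-leg stance on a firm surface. Pilot afresh if you move to milder occlusion, dynamic tasks or another population.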